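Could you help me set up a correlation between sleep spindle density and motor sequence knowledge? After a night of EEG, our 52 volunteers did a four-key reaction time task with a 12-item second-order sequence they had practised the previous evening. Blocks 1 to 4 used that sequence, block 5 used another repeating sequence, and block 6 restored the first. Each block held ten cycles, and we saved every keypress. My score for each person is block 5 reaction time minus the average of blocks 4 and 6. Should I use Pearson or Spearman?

Rebuild the score first, because it may matter more than the coefficient. People start adjusting to a new repeating sequence within two or three cycles, so much of block 5 may come after the worst disruption. They need a similar period to readjust in block 6, which can raise your baseline. Both effects shrink the score, and someone who learned well but adapts quickly could look like a poor learner.

1. Take each volunteer's median correct reaction time (RT) per cycle, and plot the group curve through blocks 4 to 6.
2. Use an early window chosen before viewing any results. I suggest trials 3 to 26, which gives two cycles' worth after the two unpredictable opening trials.
3. Calculate initial cost as median early RT in block 5 minus median RT in the final cycles of block 4. If training blocks show rest or warm-up effects, use trials 3 to 26 of block 4 as the baseline.
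4. Calculate adaptation as block 5's early median minus the median of its last 24 trials. Subtract the same difference in block 4 to allow for drift.
5. Score recovery in block 6 separately. If you need that block for drift correction, omit its first three cycles.
6. Report the whole-block cost too. With comparable baselines, its shortfall from the initial cost estimates the dilution. If block 5 is flat, prefer the whole-block score for its precision.
7. Check split-half reliability, since a noisy short window can hide a real association.
8. If reliability is adequate, correlate the cost with spindle density, using Pearson for a roughly linear relationship without extreme values, or Spearman for a merely monotonic one. Treat adaptation as a separate outcome.

These windows rest on limited eye-tracking evidence, so check them against your curve. Even initial cost is not pure sequence knowledge, so describe any association as one between spindles and disruption by the change.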